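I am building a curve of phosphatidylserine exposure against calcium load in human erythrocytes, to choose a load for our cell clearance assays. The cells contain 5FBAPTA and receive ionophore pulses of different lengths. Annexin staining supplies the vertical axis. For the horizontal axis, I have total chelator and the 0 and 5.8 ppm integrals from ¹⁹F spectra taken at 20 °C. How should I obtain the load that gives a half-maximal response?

Rebuild the horizontal axis before fitting, or your midpoint will probably be too low. Cool spectra conceal a further calcium-carrying species, thought to be protein-associated chelator, that holds around a third of the trapped calcium. That proportion is only loosely established, so measure it for every pulse length.

Rinse matching cells with calcium-free saline, lyse them, and acquire relaxed spectra at 37 °C. Fit areas F at 0 ppm, B at 5.8 ppm and the broad P around 7.3 ppm. Plot staining against total chelator × (B + P)/(F + B + P), and read off the midpoint.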